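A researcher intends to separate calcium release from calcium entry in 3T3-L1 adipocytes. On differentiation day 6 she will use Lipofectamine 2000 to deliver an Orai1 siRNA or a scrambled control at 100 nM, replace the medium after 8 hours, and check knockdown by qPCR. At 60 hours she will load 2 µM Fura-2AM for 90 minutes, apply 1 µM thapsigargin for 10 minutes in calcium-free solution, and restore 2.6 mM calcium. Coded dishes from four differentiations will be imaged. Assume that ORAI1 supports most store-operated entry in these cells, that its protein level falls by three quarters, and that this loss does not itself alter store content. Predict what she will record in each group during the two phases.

Lipid transfection and calcium add-back imaging were established largely in thin, lipid-poor cells that take up complexes readily and keep dye in the cytosol. Differentiated adipocytes are harder to transfect, so knockdown could be concentrated in residual preadipocytes. However, the stated three-quarter protein loss could hardly come from a minority population in a well-differentiated culture.

Lipid droplets can also retain Fura-2AM and scatter light. This would matter if calcium-insensitive fluorescence overwhelmed the cytosolic signal, but the cleaved dye is charged and remains in the aqueous phase. Ratios from the cytoplasmic rim should be usable, with any modest compression shared by both groups. Adipocytes also have the thapsigargin-sensitive stores that the method requires, and ten minutes should deplete them substantially.

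In calcium-free thapsigargin, both groups should therefore show a similar transient rise in the 340/380 ratio, returning towards baseline as released calcium is extruded. On restoring 2.6 mM calcium, scrambled controls should show a prompt, sustained second rise. Orai1 knockdown cells should show a clearly slower, smaller rise, with residual entry through remaining ORAI1 and other channels. The reduction need not be exactly three quarters, because the signal also depends on STIM coupling and calcium clearance.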